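Anyone digesting blood plasma with a protease would assume that the most dilute run is free of inhibition. Yet at a fixed ratio of enzyme to protein, small plasma solutes, possibly salts, depress measured cleavage even there. Dialysing the plasma exposes the shortfall.

A control can be just as misleading in sequencing work. USER II, which opens hairpin adapters, performs well on free adapter but poorly in a completed, heated ligation, probably because of an unidentified carryover. In both cases, an apparently trustworthy reference fails to reveal what the real sample's contents do to an enzyme.

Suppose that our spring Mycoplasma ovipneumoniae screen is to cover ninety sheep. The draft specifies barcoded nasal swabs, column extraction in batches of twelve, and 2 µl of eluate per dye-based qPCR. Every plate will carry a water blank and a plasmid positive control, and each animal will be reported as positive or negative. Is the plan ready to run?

Nothing in it tests the reaction in the presence of actual sample, where accompanying substances can suppress it unnoticed. The plasmid resembles the free adapter, and the nasal eluate resembles the finished ligation. Plates could pass while infected sheep are reported negative. Unlike the plasma digest, however, qPCR keeps its full enzyme dose when template is diluted, so dilution can help.

The plan needs revising. Nasal eluates can be inhibitory enough for a tenfold dilution to detect several times more positives, while still overlooking most carriers.

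1. Swab the nasopharynx wherever possible, for more target, less background DNA and less inhibition.
2. Run all extracts neat and at 1:10. Accept either well with the correct melt peak.
3. Subtract neat Cq from diluted Cq. Values clearly below 3.3, or amplification only after dilution, point to inhibition.
4. Report any nasal negative as "shedding not detected, carriage not excluded".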